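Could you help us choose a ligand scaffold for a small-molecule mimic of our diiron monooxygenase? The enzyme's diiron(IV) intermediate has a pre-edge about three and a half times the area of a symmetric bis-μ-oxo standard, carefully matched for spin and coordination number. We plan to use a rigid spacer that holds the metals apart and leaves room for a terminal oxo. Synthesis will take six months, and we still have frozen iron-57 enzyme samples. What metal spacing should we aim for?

Your standard is symmetric, so it does not control for uneven bridges. These increase 3d–4p mixing and can lift a closed core's calculated area about fourfold. Your spacer might therefore enforce the wrong topology. That estimate rests on a single model, so check it, and the distances below, with your own ligands and spin state.

Before ordering reagents, collect EXAFS and Mössbauer data. Model open, symmetric closed and asymmetric closed sites in the enzyme, varying terminal protons and hydrogen bonds. Expect Fe–Fe separations around 2.8–3.0 Å if closed and at least 3.2 Å if open.

Simulate the doublets using each model's two isomer shifts, good to about 0.1 mm/s, and your measured quadrupole splitting. One sharp doublet weighs against the asymmetric closed site, but two are inconclusive.

Finally, compare pre-edge shape, area (kΣf, with at least 10% uncertainty) and centroid (Σ(fE)/Σf), where f and E are oscillator strengths and energies. Calibrate scale and energy on identically handled standards.

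Design around the spacing of the one model that fits everything.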